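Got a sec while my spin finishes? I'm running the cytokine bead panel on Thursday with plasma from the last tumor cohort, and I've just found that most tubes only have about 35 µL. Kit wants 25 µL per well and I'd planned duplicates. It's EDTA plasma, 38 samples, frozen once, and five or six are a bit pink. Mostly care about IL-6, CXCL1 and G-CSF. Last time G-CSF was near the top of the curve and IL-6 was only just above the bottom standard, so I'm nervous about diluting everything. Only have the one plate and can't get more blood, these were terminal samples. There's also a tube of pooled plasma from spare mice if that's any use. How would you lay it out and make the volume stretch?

I'd run every sample in a single well at the kit's standard plasma dilution, neat if that's what you used last time. Duplicates would need roughly a twofold dilution, which could lose your IL-6, and your mice are the replicates that matter statistically. Do check the insert first, because some mouse kits want 25 µL of already twofold diluted plasma. If that's how you ran it before, 30 µL plus 30 µL buffer gives you duplicates at no cost.

For singles, use 16 wells for seven standards and a blank in duplicate, 38 for samples, and four for the pool scattered across the plate to estimate precision. Add one extra low standard in duplicate, counting it only if it separates from the blank and back-calculates acceptably. If the spare mice were tumor-free, spike those pool wells with standard so there's something to measure.

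That leaves 36 wells for G-CSF insurance. Dilute 5 µL of leftover plasma into 45 µL of the recommended diluent and run it alongside, skipping the two samples least likely to be high, such as those with the smallest tumors. Read IL-6 and CXCL1 from the neat wells. For G-CSF, use samples that are in range both ways to check that the dilutions agree before combining results. Any tube that can't supply 25 µL gets the smallest dilution necessary, with the factor recorded.

On Thursday, thaw on ice, mix, and spin at about 10,000 g for five to ten minutes in the cold, which recovers droplets and clears debris that spoils bead counts. Use low-retention tips, load straight from the tubes, and skip reverse pipetting, which wastes volume. Mix the groups across the plate, and use the overnight cold incubation if the kit offers it, as it often helps sensitivity.

Run the pink samples too, but flag them and check whether excluding them changes your conclusion. Report any IL-6 under the curve as below quantification rather than zero.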